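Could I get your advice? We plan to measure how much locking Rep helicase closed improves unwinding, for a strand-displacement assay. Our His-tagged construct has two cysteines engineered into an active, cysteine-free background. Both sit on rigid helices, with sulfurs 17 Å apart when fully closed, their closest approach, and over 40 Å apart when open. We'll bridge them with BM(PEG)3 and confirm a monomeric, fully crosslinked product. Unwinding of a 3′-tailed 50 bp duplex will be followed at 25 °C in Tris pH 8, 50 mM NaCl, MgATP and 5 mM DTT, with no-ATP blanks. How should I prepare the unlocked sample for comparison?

Your comparison sample needs to stay free to open and close throughout preparation and assay, so the first question is what its two unreacted cysteines will do while it waits. A disulfide between them would lock your control too, but that bond needs sulfurs about 2 Å apart. Yours get no nearer than 17 Å, on rigid helices. Disulfides between molecules could matter, since bringing Rep molecules together promotes unwinding, but 5 mM DTT should keep those reduced. Capping the cysteines would therefore add a modification without solving a problem.

The difference could also shrink if the locked sample loosened. Maleimide adducts can reverse and exchange with free thiols, but at 25 °C and pH 8 that generally takes many hours to days, whereas unwinding takes seconds to minutes. There is little slack in the bridge either: BM(PEG)3 spans about 18 Å when extended, which accommodates your closed state and excludes the open one. Your planned product check covers the possibility that this snug fit makes bridging inefficient.

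You might also wonder whether attaching the reagent stimulates Rep regardless of closure. A small, uncharged linker is unlikely to do much for DNA binding, and there are no native cysteines for it to modify. Unlocked Rep monomers unwind a 50 bp duplex poorly, so I would expect any local chemical effect to be small beside the effect of locking. That weak baseline does depend on how many molecules load onto each tail, which is why the comparison belongs at equal protein and DNA concentrations.

I would use a simple mock reaction of the same double-cysteine protein. Split one reduced preparation after removing the reductant, give one half BM(PEG)3 and the other the same volume of its solvent, and take both through the same incubation, DTT quench, cleanup and storage. Then assay them side by side at matched concentrations. I am quite confident this will give you a properly unlocked reference.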